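Count every peak in an Arctic survey of the diatom *Pseudo-nitzschia*, and you may record a species that is not there. The supposedly genus-specific PCR primers also amplify a cold-water diatom of another genus, giving a product of believable size.

A western blot can likewise report nuclei in a clean mitochondrial preparation. The transcription factor c-Jun seems a sensible nuclear marker, but in some human cells it lives in mitochondria too. Both signals are real, and both have been assigned to the wrong source.

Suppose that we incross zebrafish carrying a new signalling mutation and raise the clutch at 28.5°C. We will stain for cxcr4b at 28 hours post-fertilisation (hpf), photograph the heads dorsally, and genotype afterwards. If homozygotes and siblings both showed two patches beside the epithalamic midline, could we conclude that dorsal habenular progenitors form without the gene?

That conclusion would let one signal certify the presence of one cell type. Wherever something else produces the signal, the target can be missing while the test stays positive.

Our counterpart of the foreign diatom and the mitochondrial c-Jun is the pineal, whose projection neurons express cxcr4b. They account for most bilateral staining at 28 hpf, and can remain when habenular progenitors never form. We might therefore dismiss an essential gene. We could report only preserved epithalamic expression, probably pineal.

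Setting aside the unwanted signal, as one does with the diatom peak, is not enough here. Even normal habenulae show nothing yet, or just a few left-sided cells, so we must also wait.

1. Fix at about 36 hpf, allowing for any developmental delay.
2. Combine fluorescent cxcr4b detection with HuC/D and nuclear stains, and take dorsal confocal sections.
3. Outline the pineal anatomically and score each habenula separately. Essentially all stage-matched siblings should be positive.
4. Confirm with brn3a at 48 hpf, leaving out tectal signal.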